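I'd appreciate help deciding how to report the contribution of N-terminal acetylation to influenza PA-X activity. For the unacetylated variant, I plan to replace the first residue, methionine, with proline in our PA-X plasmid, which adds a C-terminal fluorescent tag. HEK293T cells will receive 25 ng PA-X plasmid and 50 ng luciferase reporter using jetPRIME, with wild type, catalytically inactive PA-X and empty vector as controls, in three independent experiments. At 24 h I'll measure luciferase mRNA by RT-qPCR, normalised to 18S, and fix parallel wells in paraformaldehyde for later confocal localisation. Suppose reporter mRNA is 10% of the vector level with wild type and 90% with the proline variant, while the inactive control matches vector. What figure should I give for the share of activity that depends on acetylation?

The methionine you plan to replace is encoded by the start codon. Changing it to proline will essentially abolish normal initiation, so you won't be making full-length, unacetylated PA-X. Any initiation at a downstream in-frame AUG would give a truncated protein missing part of the N-terminal endonuclease domain.

A modest expression difference between variants might be tolerable, but here the absence of intact protein could explain the entire result. Reporter at 90% of vector is about what you would expect with no functional PA-X. The arithmetic suggests that roughly 89% of the depletion is lost, but you cannot attribute that figure to acetylation. Fluorescence in the fixed wells wouldn't rescue the interpretation, because truncated products could retain the C-terminal tag.

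Give no figure from this construct. Keep Met1 and put proline at position 2 (E2P), so that methionine removal exposes an N-terminal proline, which is not acetylated. Confirm comparable full-length protein by immunoblot, then report that variant's loss of reporter depletion relative to wild type.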